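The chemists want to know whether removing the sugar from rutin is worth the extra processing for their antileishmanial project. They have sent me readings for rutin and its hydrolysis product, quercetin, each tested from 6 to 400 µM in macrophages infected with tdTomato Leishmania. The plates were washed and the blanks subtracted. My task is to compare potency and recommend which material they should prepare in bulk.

This recommendation rests on two IC50s, and removing the sugar may change how well I can measure one of them. Quercetin is a flavonol aglycone, a class that can create red background in macrophages at tens of micromolar despite washes and blanks. Rutin appears not to. A real gain in potency could therefore look like a loss. The suspected cause, spectral overlap from compound held in cells, is unproven, and I must check quercetin on our own reader. Above all, I need parasite counts before advising anyone.

First, I will settle the timing with an untreated time course, aiming for 48 hours of exposure if the signal holds up. Then I will rerun both series on plates and chamber slides, adding vehicle controls and miltefosine.

The slides get fixed and Giemsa-stained, and I will tally amastigotes under oil across 200–500 macrophages in each culture. Multiplying percent infected by mean amastigotes per infected macrophage yields the infection index. Nonlinear regression of 100 × (1 − treated index/vehicle index) against concentration will give the two IC50s that I compare.

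The plates will also carry uninfected cells, treated at each dose and washed. A dose is disqualified if those cells read above the vehicle's scatter, or if infected wells gain signal as dose increases. Elsewhere I can use 100 × (1 − treated signal/vehicle signal) on background-corrected values, fitting a curve only when clean doses lie on both sides of 50%. Otherwise I will simply tabulate them. Agreement between readouts for miltefosine will show that the reporter works, while leaving quercetin's interference an open question.

Last, I will test macrophage viability for the same duration and calculate CC50/IC50 for both materials. I will recommend hydrolysis only if the counts show an advantage that damage to the host cells does not explain.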